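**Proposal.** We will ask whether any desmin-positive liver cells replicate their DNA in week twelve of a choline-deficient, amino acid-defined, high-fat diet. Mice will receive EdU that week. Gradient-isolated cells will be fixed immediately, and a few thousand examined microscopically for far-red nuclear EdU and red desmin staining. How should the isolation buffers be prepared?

**Review.** Poor recovery from scarred liver is a common concern, but you need very few cells.

Diseased tissue can also carry microbes that clean handling cannot exclude. With this diet, bacteria probably originating in the gut can overrun liver cell cultures, which is why culture work calls for antibiotics from digestion onward. To mislead you, however, they need time to grow or a way to change the signal. Your label is incorporated in the living mouse and read within nuclei fixed straight after isolation. Bacteria may well be present without altering that answer.

The green autofluorescence of this liver's droplet-rich, apparently stellate cells extends towards red, so judge your desmin signal against an unstained sample from a diet mouse. Make ordinary filtered buffers without antibiotics, and fix as planned.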